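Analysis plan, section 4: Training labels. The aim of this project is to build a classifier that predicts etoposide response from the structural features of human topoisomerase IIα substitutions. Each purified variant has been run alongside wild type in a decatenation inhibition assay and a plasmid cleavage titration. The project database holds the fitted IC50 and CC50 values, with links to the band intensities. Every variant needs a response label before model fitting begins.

Labels will depend on cleavage amplitude, because a resistant variant can retain its IC50 and show a lower CC50 while forming very few drug-induced breaks. Using saturating titrations with matched, active enzymes, we will express linear DNA as a percentage of input and subtract each enzyme's drug-free baseline from its plateau. We will report the variant-to-wild-type ratio with replicate uncertainty. "Sensitive" requires preserved amplitude and potency. Marked amplitude loss or raised CC50 supports "resistant", and modest loss is "partial", although no cutoff is validated. Variants with normal midpoints but no recoverable plateau will remain undetermined and be excluded from training.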